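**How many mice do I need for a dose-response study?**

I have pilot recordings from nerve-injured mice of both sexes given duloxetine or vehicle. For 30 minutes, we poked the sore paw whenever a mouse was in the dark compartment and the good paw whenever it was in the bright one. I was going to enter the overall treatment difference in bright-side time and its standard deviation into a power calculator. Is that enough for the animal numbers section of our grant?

**Best answer:** Bright-side time comes from two things: a mouse's initial preference and what it learns from being poked. Duloxetine can only reduce learned avoidance if there is some. The same procedure can teach males and leave females unmoved, with similar totals in both. That observation rests on little evidence, but your recordings let you check.

For every mouse, subtract percent bright-side time in minutes 0–5 from that in minutes 25–30. Within each sex, confirm that vehicle mice prefer darkness overall yet drift out of it, using individual curves and a confidence interval for the mean change.

If both sexes do so similarly, use the standard deviation of these changes, s, and the smallest worthwhile treatment difference, d. Each pairwise comparison needs about 16s²/d² mice per group for 80% power at a two-sided 5% level.

If one sex stays flat, its drug result is inconclusive. Including it would halve the pilot's apparent effect and roughly quadruple a sample size based on that effect. Calculate numbers for the passing sex, and budget a protocol pilot for the other before its dose-response work.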